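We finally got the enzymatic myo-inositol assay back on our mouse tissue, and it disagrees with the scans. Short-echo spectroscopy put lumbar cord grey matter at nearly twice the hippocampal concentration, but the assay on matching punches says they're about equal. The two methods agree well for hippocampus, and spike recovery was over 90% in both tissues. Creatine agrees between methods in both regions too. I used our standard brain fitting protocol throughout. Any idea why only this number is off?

My best bet is glycine. It's abundant in lumbar grey matter, and its 3.56 ppm singlet may dominate the peak it shares with myo-inositol. If your brain protocol omits or constrains it, the fit counts it as myo-inositol, with little effect in hippocampus.

1. Refit both regions with glycine in a sequence-matched basis, free to vary. Fit out to 4.2 ppm to include myo-inositol's 4.06 ppm resonance. Myo-inositol should fall and residuals at 3.45 to 3.65 ppm shrink, mainly in cord. Check the Cramér-Rao bounds, as the two can remain strongly correlated at short TE.
2. If a gap remains, check the baseline and macromolecule model, which may not suit cord. Try a metabolite-nulled cord spectrum, and match linewidths when comparing regions.
3. To confirm, measure glycine in leftover extract by HPLC or high-resolution NMR. In vivo, a longer TE favours glycine because coupling suppresses myo-inositol. Start around 30 ms at 9.4 T, and check with phantoms for your field and sequence.

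If they won't separate, report myo-inositol plus glycine, and trust the assay for myo-inositol alone.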